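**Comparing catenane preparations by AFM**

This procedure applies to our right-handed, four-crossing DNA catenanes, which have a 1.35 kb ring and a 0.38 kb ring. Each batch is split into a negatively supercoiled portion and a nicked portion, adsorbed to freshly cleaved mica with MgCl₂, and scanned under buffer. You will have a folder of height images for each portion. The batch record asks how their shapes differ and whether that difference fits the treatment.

1. Count self-crossings on supercoiled and nicked unlinked plasmids deposited identically, because this surface usually erases most plectonemes.
2. If few remain, expect the nicked catenanes to cluster more. Right-handed linking promotes a positive loop that gathers crossings together, and negative supercoiling works against it.
3. Classify every molecule as open, clustered, taut, bow-tie or unclassified before tracing, since tracing tends to exclude clustered ones.
4. Never record openness as evidence of relaxation. Verify nicking on a gel, as support for this pattern comes from only one catenane geometry.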